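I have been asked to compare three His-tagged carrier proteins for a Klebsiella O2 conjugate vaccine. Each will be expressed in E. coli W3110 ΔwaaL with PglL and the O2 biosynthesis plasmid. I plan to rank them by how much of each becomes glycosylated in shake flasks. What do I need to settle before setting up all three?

I need to check the host. K-12 makes no O-antigen, yet its leftover wbbH-wbbL genes suppress PglL glycosylation with O2. Removing them can lift the glycosylated fraction from roughly a tenth to nine tenths, so I could otherwise reject a good carrier.

I'll run an unsaturated anti-His blot of induced lysates beside a no-PglL control and divide ladder signal by total carrier signal. If most is glycosylated, the host stays. If little is, despite confirmed O2 synthesis, I'll delete wbbH-wbbL, compare with the parent and rank the carriers in the better strain.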